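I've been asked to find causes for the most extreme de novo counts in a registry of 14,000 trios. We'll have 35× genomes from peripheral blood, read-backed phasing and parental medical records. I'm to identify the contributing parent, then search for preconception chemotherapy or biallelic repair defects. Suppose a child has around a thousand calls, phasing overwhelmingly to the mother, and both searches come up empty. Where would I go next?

I'd be tempted to widen the gene list. But the whole search assumes that what I can't see in a sample today was never there to be handed down. Cell populations change, and when one lineage takes over, anything it has dropped vanishes from my record of the source.

Her blood is that record. A dominant clone with a deletion would conceal the variants on one haplotype, while her eggs could still carry them. They would phase to her because they are hers. I'd be hunting for a novel mutator gene to explain ordinary inheritance.

A count this large should make me suspect a somatic deletion in her blood before anything about her germline, however clean the calls look. So the next thing is a plot of their positions, and I'll move that ahead of the cause hunt for every outlier. If one region holds the excess, I'll compare her heterozygous-to-homozygous ratio there with other samples, and look for occasional alternate reads, including at rejected calls. Another tissue from her should show the variants as heterozygous if I'm still unsure. Then I'll mask the region, and if the remaining count suits the parents' ages, I'll close the search for that family.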